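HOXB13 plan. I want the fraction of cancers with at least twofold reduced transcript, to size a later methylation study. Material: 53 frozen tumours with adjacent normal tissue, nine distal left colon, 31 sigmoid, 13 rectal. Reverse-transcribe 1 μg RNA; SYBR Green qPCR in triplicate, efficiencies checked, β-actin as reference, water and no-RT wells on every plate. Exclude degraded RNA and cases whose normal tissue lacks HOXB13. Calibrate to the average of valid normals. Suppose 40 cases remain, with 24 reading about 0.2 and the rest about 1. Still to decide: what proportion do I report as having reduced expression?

Before dividing 24 by 40, I want to check that the averaged normal is a fair baseline. HOXB13 is expressed mainly towards the distal end of the bowel, so a pooled calibrator could make tumours from a naturally low-expressing segment look silenced. That would be serious with right-sided cancers in the mix, but mine are all distal left colon, sigmoid or rectum, and I have excluded cases whose normal tissue lacks the transcript. Some gradient may remain, yet a tumour reading 0.2 would need its own normal to be below 0.4 of the average to lose its twofold reduction. That might happen in a few cases, but is unlikely across 24, especially with the other tumours sitting at about 1. I already have the paired normals, so confirming this costs nothing.

I also wonder about β-actin and tissue composition, since more actin transcript or more stroma in a tumour would lower the ratio. Either would have to contribute about 2.5-fold to carry a case across my threshold. Modest shifts are plausible, but an effect that large in 24 tumours and absent from the other 16 is a less likely explanation than reduced HOXB13.

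Then there is the denominator. The 13 excluded cases cannot be counted as unchanged, because they either could not be measured or had no expression to lose.

I would report reduced expression in 24 of 40 evaluable cancers, or 60%, with a 95% confidence interval of roughly 45 to 74%. I would specify that this applies to distal colorectal cancers with HOXB13-positive normal tissue, and list the exclusions. For the methylation study, I would plan on 60% of evaluable cases, or about 45 reduced cases per 100 collected if attrition is similar.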